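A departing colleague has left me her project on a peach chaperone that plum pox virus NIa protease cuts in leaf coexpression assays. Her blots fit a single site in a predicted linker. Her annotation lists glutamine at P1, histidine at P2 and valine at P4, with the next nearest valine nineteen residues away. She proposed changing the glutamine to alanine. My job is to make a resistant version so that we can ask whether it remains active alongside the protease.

Is there any reason to change her design? The case I know to watch for has valine at P5 as well as P4. There, an alanine introduced at P1 can probably serve as the small P1′ residue for a cut one position upstream, with the extra valine as its P4. Changing both P2 and P1 to alanine is then the thing to try, although the evidence is limited.

Here the next valine is nineteen residues away. Sliding the cut one or two residues upstream would put old P5 or P6 in the P4 position, and sliding it downstream would put old P3 or P2 there. None is valine. No shifted register fits, so I will make her single mutant.

First, I will sequence the plasmid I inherited and confirm that P8 through P3′ matches her annotation, as I would with any inherited clone.

Second, I will change the P1 glutamine to alanine and verify the finished construct. The histidine can stay, since I have no reason to alter more of a protein whose activity I want to measure.

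Third, I will put different tags on the two ends of both wild type and mutant. One fragment may be unstable, and a single tag could miss the cleavage.

Fourth, I will express each with active and inactive protease in the same experiment. Separately expressed fragments will show me where to look on the gel. The wild type must be cut by the active enzyme for a clean mutant lane to mean anything.

Fifth, I will probe for both tags and judge resistance by the absence of protease-dependent fragments. Plenty of full-length protein can survive partial cleavage, so that band cannot decide it.

If the mutant is well expressed and gives no fragments, I will take it straight into the chaperone activity assays.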